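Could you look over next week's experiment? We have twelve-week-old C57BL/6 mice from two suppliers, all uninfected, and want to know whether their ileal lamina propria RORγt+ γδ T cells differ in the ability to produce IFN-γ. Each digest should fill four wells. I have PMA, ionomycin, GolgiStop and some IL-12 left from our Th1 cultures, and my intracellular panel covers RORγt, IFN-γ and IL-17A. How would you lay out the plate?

Your target cells are RORγt+, so order mouse IL-23. These gut γδ cells keep their type 3 identity, and IL-23 primes their IFN-γ response. PMA/ionomycin alone would leave both groups nearly negative. IL-12 would miss many IL-17A/IFN-γ double producers, possibly hiding a supplier difference.

Use complete medium at 37°C and these final concentrations.

| Well | First 3 hours, without inhibitor | Add for the next 3.5 hours |
|---|---|---|
| A | IL-23, 40 ng/mL | PMA, 50 ng/mL; ionomycin, 750 ng/mL; GolgiStop, 1 µL/mL |
| B | IL-12, 20 ng/mL | Same as A |
| C | Medium | Same as A |
| D | Medium | GolgiStop only |

Wash in cold PBS, then do your viability, surface and intracellular stains. Compare suppliers using the IFN-γ+ percentage of live RORγt+ γδ cells in A minus that in D. Report double and single producers separately too, naming the stimulus.

Well B checks IL-23's advantage, for which the evidence is still slim. If A is negative, check IL-23 activity and Tbet expression, even when IL-17A looks strong.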